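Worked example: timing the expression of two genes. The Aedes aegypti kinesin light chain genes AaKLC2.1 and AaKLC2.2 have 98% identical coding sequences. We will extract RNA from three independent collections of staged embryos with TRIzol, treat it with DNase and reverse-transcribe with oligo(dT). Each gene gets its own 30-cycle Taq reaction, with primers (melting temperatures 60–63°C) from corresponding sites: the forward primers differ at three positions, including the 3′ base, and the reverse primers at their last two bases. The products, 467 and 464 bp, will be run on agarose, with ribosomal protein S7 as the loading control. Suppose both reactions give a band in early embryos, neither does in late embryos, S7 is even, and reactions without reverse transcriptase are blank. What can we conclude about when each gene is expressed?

Let's start with what could fool us. The transcripts are 98% identical, and agarose won't separate 467 from 464 bp. If each primer pair also copied the sister transcript, one active gene could give us both bands. So our assignment rests on the primers.

How well should they discriminate? Taq has no proofreading activity, so it can't trim a mismatched 3′ end, and it extends one poorly. A single terminal mismatch can leak, but our forward primer has two further mismatches, and our reverse primer has two unpaired bases right where extension starts. To make an amplifiable product from the wrong transcript, we need both primers to misprime, so the penalties multiply. If we allow, very roughly, ten- to a hundredfold for the forward primer and a hundred- to a thousandfold for the reverse, the wrong product starts at least a thousandfold behind, or ten cycles or more. It amplifies normally after that, but a convincing band within 30 cycles would need a very abundant template or permissive annealing. With annealing near the primers' melting temperatures, that is unlikely. Sequencing the products could confirm their identity through any differences between the primers.

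Could we be looking at genomic DNA, or at failed late samples? The DNase treatment and blank reactions without reverse transcriptase answer the first, and the even S7 signal shows that we have usable cDNA at both stages.

So we can conclude that both AaKLC2.1 and AaKLC2.2 are present as polyadenylated transcripts in early embryos, and that both fall below detection in late embryos. We shouldn't read relative abundance from endpoint bands, and calling the transcripts zygotic rather than maternal would need ovaries or newly laid eggs to be negative. The early, transient pattern stands for each gene.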